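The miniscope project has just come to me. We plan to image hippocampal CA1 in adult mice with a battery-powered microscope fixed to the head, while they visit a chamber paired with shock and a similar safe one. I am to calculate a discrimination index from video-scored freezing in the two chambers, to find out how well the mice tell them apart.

A quick index could report generalized fear in mice that were only resting in both chambers. The W2100 transmitter, apparently by overburdening them, leaves even adult male C57BL/6N mice propping their heads on floors and walls, where rest looks like freezing and gets counted with it. I have to find out whether our microscope does likewise.

I'll take side-view video of three or four implanted, unconditioned mice in the test chamber, for a whole session with the scope and another without, balancing the order. Then I'll compare immobile time and propped time. If the scope adds either, a lighter model or counterweight might help, and I'll repeat the videos to see.

With normal head carriage and similar mobility, the index goes ahead. With lasting ambiguity, I'll report only neural comparisons from the imaged mice and calculate the index in an identically trained cohort without scopes, giving up bout-level analysis and any claim that both groups learned equally. I'm scheduling the videos ahead of the first shock session.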